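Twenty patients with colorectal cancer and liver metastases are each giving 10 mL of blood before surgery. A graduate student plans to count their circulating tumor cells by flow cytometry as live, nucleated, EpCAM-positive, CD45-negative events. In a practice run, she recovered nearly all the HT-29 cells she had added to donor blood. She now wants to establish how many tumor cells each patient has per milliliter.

**1. Does the practice run show that patient cells will be recovered?**

It does not. Cultured cells start without CD45, whereas some tumor cells in patients carry it, possibly from leukocyte vesicles. She could lose a third, or far more or less. She should also spike cells kept across a permeable insert from leukocytes for about 16 hours, checking that they acquire CD45 without lineage markers.

**2. What should replace her gate?**

She should stain fresh blood with a single-channel lineage cocktail of CD3, CD14, CD16, CD19, CD20 and CD56. CD45, read separately, merely subdivides the lineage-negative, EpCAM-positive cells. Because some tumor cells also display CD3, CD14 or CD16, she must save lineage-positive, EpCAM-positive events for imaging and preferably copy-number profiling before deciding what they are.

**3. What should she report?**

She should give each subset and the total, calculated as (both lineage-negative subsets + verified lineage-positive cells) / 10 mL. The purity of the rescued cells is uncertain, so she should image them for doublets and measure each subset's background in 10 mL of healthy blood.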